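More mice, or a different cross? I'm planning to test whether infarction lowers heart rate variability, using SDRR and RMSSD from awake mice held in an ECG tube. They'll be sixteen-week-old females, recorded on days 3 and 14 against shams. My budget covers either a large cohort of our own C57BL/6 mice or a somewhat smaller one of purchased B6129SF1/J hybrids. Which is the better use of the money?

Best answer. You're weighing sample size against starting material, and the starting material sets how far a reading can drop. Extra subjects sharpen an estimate, but they can't enlarge a difference that is squeezed against a lower limit.

In a tube, C57BL/6 mice tend to be near that limit before surgery, probably because they are under strong sympathetic drive. Your large cohort could give a precise estimate of almost no change, and persuade you that infarction leaves autonomic regulation alone.

I'd spend the money on whichever strain has the higher variability in your tube, which is likely to be the hybrid. C57BL/6 × 129/Sv F1 mice can have three to four times the baseline, and shed 60–80% of it after infarction. That evidence comes from one lab and results elsewhere are mixed, so buy a handful first. Record them for ten minutes beside your own mice, with the same acclimatisation, and commit only if they're severalfold higher. Use their spread to calculate group sizes, assuming a smaller effect against shams. Then double the infarct group's order, because only about half of the females are likely to survive.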